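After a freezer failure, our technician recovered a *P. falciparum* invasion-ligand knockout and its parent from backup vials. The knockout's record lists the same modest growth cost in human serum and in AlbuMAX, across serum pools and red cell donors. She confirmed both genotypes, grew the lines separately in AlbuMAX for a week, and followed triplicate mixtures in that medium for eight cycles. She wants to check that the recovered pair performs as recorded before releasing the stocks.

The telling detail is that this knockout's recorded cost is the same in serum and AlbuMAX. An invasion mutant tested only in AlbuMAX would ordinarily deserve a second look, since that supplement can conceal a cost that is large in serum. For an uncharacterized line, the remedy is to adapt both competitors to each medium and run the competitions in parallel. Here, dependence on the supplement has already been checked, and she is following up the same lines. Her single medium is appropriate.

Her week of separate growth also exceeds the two cycles normally allowed for settling into a medium. She can finish in the ordinary way.

1. Confirm from the notebook that the wells began as 1:1 mixtures of synchronized rings, shared erythrocytes and a supplement lot, and received daily feeding and regular dilution to 1% parasitemia.
2. Determine the knockout fraction p at mixing and at each later sampling, using an assay calibrated against known DNA mixtures.
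3. Set aside readings beyond the range that the assay can quantify, since errors near zero or one become very large on the log scale.
4. For each well, fit a straight line to ln[p/(1−p)] against the number of 48-hour cycles. Leave the intercept free to absorb any imbalance at mixing.
5. Reverse the sign of each slope to obtain the cost, then calculate the mean and standard error across the three wells.
6. Compare that estimate with the recorded AlbuMAX value, allowing for the usual variation between runs.

If they agree, she can release the stocks and enter the new value with its medium and lot number. If they do not, she should check the assay standards and repeat from another vial. The result describes this pair in culture, and a knockout of a different ligand would need its own assessment in both media.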